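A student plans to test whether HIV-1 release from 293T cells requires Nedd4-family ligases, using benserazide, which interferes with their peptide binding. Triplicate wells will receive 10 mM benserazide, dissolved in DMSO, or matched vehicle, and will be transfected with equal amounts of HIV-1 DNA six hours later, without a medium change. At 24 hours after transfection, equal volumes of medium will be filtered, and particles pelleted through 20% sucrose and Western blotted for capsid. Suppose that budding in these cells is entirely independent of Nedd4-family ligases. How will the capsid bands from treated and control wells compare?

Consider what a treated cell experiences. Six hours before any DNA arrives, it is bathed in 10 mM benserazide, roughly 3 mg/mL. The molecule carries a pyrogallol-type ring, which oxidises readily in warm, aerated, neutral medium to give hydrogen peroxide and reactive quinones. Oxidation begins within minutes, and the medium will probably brown. Over the following hours, glutathione is depleted and protein thiols are modified, while the drug's hydrazine metabolite can trap pyridoxal phosphate. The already stressed cell must then take up DNA, transcribe it and make Gag, all in the same medium, for a total exposure of 30 hours.

The main question is whether this injury is large enough to affect the band. Roughly a hundred micromolar peroxide can harm cultured cells, which corresponds to only about one percent of the drug generating peroxide once. Pyruvate, serum and cellular catalase offer some protection, but are unlikely to cope with this load or with the quinones. By harvest, many cells will probably be rounded, detached or dead, having made little Gag. DMSO may add stress, but the vehicle wells share that burden and do not share the drug's chemistry.

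Dying cells could also leak capsid protein and so restore some signal. However, filtration and the sucrose cushion remove most debris and soluble protein, and cells injured before transfection have little capsid to leak. Equal DNA inputs and equal medium volumes do nothing to correct for the lost production.

The treated capsid bands should therefore be much weaker than the controls, and possibly absent, even though budding is independent of Nedd4-family ligases. This would mimic a release defect. A meaningful test needs a dose shown to preserve viability and Gag expression, a shorter exposure after expression is established, and lysate blots so that release can be expressed as pelleted capsid relative to total Gag.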